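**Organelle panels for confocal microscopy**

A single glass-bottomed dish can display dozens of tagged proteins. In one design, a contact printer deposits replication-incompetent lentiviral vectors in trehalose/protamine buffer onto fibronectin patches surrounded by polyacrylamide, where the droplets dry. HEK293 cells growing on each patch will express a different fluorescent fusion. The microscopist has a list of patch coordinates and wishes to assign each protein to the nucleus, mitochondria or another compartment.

Position identifies a protein only if its vector stays put, so omit the customary washes on either side of plating. Dried vector appears to remain mostly on the surface, transducing whichever cells land there. Washing can increase mixing between patches, possibly by sweeping particles or loosely anchored cells across the narrow gaps. A mitochondrial patch might then acquire misleading fluorescent nuclei.

Keep the freshly printed dish on ice and use it that day. Gently pipette cells in complete medium straight onto it, aiming for roughly 40% confluence. Let it stand for half an hour at room temperature, then carry it smoothly to 37 °C and 5% CO₂ without changing the liquid. Unattached cells need no removal, since polyacrylamide prevents growth between patches. Image on day two or three.

To reveal mixing, print known nuclear and mitochondrial markers side by side, and score the fraction of cells fluorescing on blank patches. Support for omitting washes is limited to qualitative experience with HEK293 on this surface, so test both ways when changing cells, buffer or substrate.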